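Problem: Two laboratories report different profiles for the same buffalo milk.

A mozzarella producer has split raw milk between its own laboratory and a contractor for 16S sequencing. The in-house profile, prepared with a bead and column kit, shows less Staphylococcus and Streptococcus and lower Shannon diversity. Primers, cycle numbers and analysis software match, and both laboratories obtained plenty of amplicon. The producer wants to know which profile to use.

Suspect uneven lysis. Beads alone can under-recover these genera and reduce diversity without hurting yield. Before beating, treat pellets with lysozyme and mutanolysin (30 minutes, 37 °C), then proteinase K (30 minutes, 55 °C). Simply raising the speed may not improve accuracy. Try gentle and hard settings on a whole-cell standard containing both genera, Gram-negatives and Corynebacterium, send it to the contractor too, and trust the workflow closest to its stated composition. Findings vary among laboratories, so confirm the effect in buffalo milk using replicates with and without enzymes.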